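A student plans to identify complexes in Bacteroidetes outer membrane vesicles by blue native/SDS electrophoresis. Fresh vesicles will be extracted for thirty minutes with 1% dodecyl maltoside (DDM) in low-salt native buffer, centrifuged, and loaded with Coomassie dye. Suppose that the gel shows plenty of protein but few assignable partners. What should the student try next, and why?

Model answer: Excess salt commonly spoils native gels, but this buffer contains little. More relevant is that the only purification selects for solubility. A major contaminant that dissolves with the target passes such a step, however often it is repeated, and may then impair resolution.

The likely contaminant here is vesicle lipid, although its responsibility is unproven. Smearing obscures the vertical alignment that identifies partners, so the student could wrongly infer that the vesicles contain few complexes.

The next step is to wash the extract before adding dye. It should be kept cold, diluted about tenfold in native buffer containing 0.5% DDM, and concentrated to its initial volume on a 100 kDa regenerated cellulose filter. Lower cutoffs retain DDM micelles. A second wash with 0.1% DDM is optional. The student should reassay protein, compare equal loads against untreated extract, and choose the fewest washes that produce well-defined columns of spots.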